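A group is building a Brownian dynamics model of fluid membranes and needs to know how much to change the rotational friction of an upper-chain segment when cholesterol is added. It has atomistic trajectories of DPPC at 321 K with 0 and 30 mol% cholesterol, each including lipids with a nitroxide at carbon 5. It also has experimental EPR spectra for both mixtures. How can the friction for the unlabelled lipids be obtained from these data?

A segment jostles within a range of orientations set by its neighbours. It therefore loses only part of its orientational memory. How much remains and how quickly the rest disappears are separate quantities, and friction depends on both.

1. EPR senses the nitroxide's ring normal, obtained by crossing its two N–C bonds. The matching host axis is the cross product of the two C–H bonds at the same sn-2 carbon. Normalise each to give u. A single C–H bond samples different motions.

2. Measure memory as C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2, averaging over molecules and starting times.

3. C begins at 1 and levels off at S², the squared order parameter. Allowing a fast and a slow decay gives C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)]. Fit probe and host at each composition, confirming that the plateau is reached.

4. Integrating the bracket gives the effective time, τ = wτ1 + (1 − w)τ2.

5. For a cone of half-angle θ, S = cos θ(1 + cos θ)/2. For narrow cones, τ ≈ 7θ²/(24D), with θ in radians and D the wobbling diffusion coefficient. Wider cones need the full cone expression. Solve for D using each membrane's own host S and τ, and obtain the effective friction as kT/D.

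The independent fit of τ matters most. Holding D fixed forces τ to fall as order rises. In simulated fluid DPPC, however, cholesterol raises upper-chain order strongly and leaves τ about the same, so D must fall and friction must rise. Borrowing the nitroxide's roughly twofold slowdown would inflate the friction ratio about twofold.

Finally, predict spectra from the trajectories, adding probes until the line shape converges, and compare them with experiment. That validates only the probe. The host pattern rests on limited evidence, varies between laboratories and does not extend to the gel phase, so check your host dynamics against NMR relaxation.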